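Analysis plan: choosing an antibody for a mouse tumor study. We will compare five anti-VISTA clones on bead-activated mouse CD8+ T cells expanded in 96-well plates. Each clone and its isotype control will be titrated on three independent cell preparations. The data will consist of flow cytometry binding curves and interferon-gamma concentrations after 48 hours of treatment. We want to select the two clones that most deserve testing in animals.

A quick ranking could discard a good antibody because the cells had no target left. Activated mouse CD8+ T cells lose surface VISTA within 24 hours when taken below about 3 × 10⁶/mL in 96-well plates, so an ordinary split to 1 × 10⁶/mL could flatten every curve. We will rank clones only after the following steps.

1. Cells will be held at 3 × 10⁶ live cells/mL before and during treatment, with all groups matched. We will start with 6 × 10⁵ cells in a final 200 µL, including antibody.

2. We will monitor viability and medium color, feed by partial exchange, and carry over some old medium at reseeding. Cells will be restained the day after any feed or wash.

3. Immediately before dosing, each preparation must show clear VISTA staining on live CD8+ cells against a knockout or isotype control. A failure will prompt a review of the stain, the activation and previous splits.

4. Untreated parallel wells will be stained at 48 hours. If they have faded, a lack of response will be classed as uninterpretable and the run repeated after troubleshooting.

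5. For qualifying runs, we will fit background-subtracted binding curves and express interferon-gamma relative to the matched isotype within each preparation. Clones will be ranked by the size and consistency of that response, with binding used to break ties.

Is dense culture certain to preserve the target? No. Dense cultures do retain VISTA for at least 72 hours, but the best well volume is unsettled, and carrying over medium is a precaution of unproven benefit. If conditioned or oxygen-depleted medium is what sustains expression, feeding could lower it even in crowded wells. We will therefore run the screen dense and advance the top two clones from runs that stain positive at both ends.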